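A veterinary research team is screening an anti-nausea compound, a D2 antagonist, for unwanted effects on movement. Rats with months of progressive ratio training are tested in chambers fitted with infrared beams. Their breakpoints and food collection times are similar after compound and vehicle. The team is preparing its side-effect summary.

**1. Can the summary say that movement was unaffected?**

It cannot yet. Earning and collecting food are both trained actions, which may persist at exposures that suppress spontaneous activity.

**2. What should the team calculate?**

It should divide each beam's count by session length and compare compound with vehicle within each rat.

**3. What would lower rates mean?**

They would show that the compound reduced activity despite intact performance. This split is not established for every species or drug, so the team must measure both kinds of behaviour.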